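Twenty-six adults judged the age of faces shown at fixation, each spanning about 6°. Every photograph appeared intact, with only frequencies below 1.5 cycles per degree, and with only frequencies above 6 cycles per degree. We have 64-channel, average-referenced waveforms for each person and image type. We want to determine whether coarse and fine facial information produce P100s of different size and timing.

Measure all three conditions at PO7 and PO8, after confirming that each peaks positively there. This follows from how voltages add at the scalp.

Write an electrode's signal as V(t) = P(t) − N(t), where P is the P100 contribution and N is the magnitude of the early occipital negativity evoked by fine detail. Wherever N exceeds P, V is negative. This probably explains why high-pass faces can reverse the deflection at O1 and O2 as well as Oz.

Pooling those channels with lateral ones therefore cancels signal in just one condition, distorting the comparison. Collapsing conditions hides the trouble, since two positive responses outweigh one negative response. Findings differ across labs, so plot your conditions separately at all five sites.

The equation fixes no ordering, and high-pass peaks may lead or lag, and be weaker or stronger. Begin with 60 to 140 ms and extend this shared window until every peak has room on both sides. Take each participant's highest local maximum per condition and electrode, ensuring that it precedes the N170. Because some N may remain laterally, an earlier peak does not establish faster processing.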